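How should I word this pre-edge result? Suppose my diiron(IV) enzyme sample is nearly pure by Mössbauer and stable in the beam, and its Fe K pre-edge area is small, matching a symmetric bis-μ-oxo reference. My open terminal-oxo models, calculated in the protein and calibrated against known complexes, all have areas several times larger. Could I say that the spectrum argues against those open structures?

Yes, you could. The ambiguity with diiron(IV) pre-edges arises when the observed area is large. Open cores and asymmetric closed cores with terminal hydroxide can both give large calculated areas, and then intensity cannot choose between them. Your area would be small. Adding another intense closed candidate would do nothing to rescue open models that predict several times the signal you see.

The normal comparison is enough.

1. Normalize the sample and reference spectra to their edge jumps in the same way, so that both areas are expressed per iron.

2. Fit the rising edge and pre-edge peaks over the same window. Try reasonable alternative backgrounds, since these matter for a weak feature, and include the spread in your uncertainty.

3. Account for any minor iron species using your Mössbauer composition. With a nearly pure sample, this should be a small correction.

4. Keep the same calibration for every calculated model, and allow at least 10% error in area. A severalfold discrepancy is far beyond that allowance.

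5. Tabulate the measured area, the reference area and the prediction for each open model, so that readers can see which structures were tested. Each mismatch counts against that particular candidate, and in your case all the open candidates would miss.

The physical reading is straightforward. A short terminal oxo bond puts its iron far from centrosymmetry, which permits 3d–4p mixing and strengthens the pre-edge. Your calculations already include the averaging over both irons, so the partner iron cannot explain away the missing intensity.

Go ahead and write that the weak pre-edge is consistent with a symmetric closed core and argues against the open terminal-oxo structures you calculated.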